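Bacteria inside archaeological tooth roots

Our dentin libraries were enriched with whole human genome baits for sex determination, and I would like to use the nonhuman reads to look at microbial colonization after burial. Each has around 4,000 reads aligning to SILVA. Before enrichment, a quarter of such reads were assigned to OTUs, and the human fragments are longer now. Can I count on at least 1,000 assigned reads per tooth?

Expect nearer 150–300, which may be too few to profile. Whole human genome capture can lower OTU assignment even when 16S hits stay plentiful and human fragments get longer. Calculus loses about half while keeping similar phylum proportions, but dentin can lose more. Multiply your captured 16S count by the shotgun assignment rate and then by 0.15–0.3, which here means 4,000 × 0.25 × 0.15–0.3. These multipliers are tentative. Check yours by picking OTUs identically in several libraries before and after capture, and compare their profiles at equal assigned depth.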